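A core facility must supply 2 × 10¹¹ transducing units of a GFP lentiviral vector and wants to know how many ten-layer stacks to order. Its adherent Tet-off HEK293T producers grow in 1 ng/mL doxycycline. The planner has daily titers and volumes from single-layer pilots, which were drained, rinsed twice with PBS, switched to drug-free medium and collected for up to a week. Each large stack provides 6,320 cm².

Multiplying the pilot yield by ten would build an avoidable loss into the order while overlooking a loss from scaling up. To see why, start with what a vessel delivers:

Y = Σ(titer × harvest volume) / growth area.

Every collection adds a term, and the sum ends when too many cells detach. These producers grip plastic weakly. Rinsing tends to make Y smaller and less repeatable, probably because it loosens the layer differently in each person's hands.

The rinse also achieves little, because after a plain refill:

Drug remaining = initial concentration × retained volume / (retained volume + added volume).

With 25 mL retained and 1,225 mL added, 1 ng/mL becomes 0.02 ng/mL, ignoring drug inside cells. The next exchange cuts it again. Medium changes therefore suffice, and the order should rest on pilots induced without any rinse.

1. Seed replicate uncoated vessels at 20,000 cells/cm² and grow them with doxycycline for 96 hours.
2. Drain gently, then immediately begin a slow refill with warm, drug-free complete medium at 0.16–0.24 mL/cm².
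3. Level the medium and incubate. Discard and replace it at 24 hours.
4. Collect and refeed daily from 48 hours until detachment is substantial, recording volume, infectious titer and floating cells.
5. Calculate Y over the entire run.

Allow for ten-layer stacks giving roughly a quarter less per area:

Stacks needed = 2 × 10¹¹ / (0.75 × Y × 6,320 × R).

Here R is the fraction recovered in the facility's downstream processing. Round up, leave a margin for replicate spread, and confirm at full scale before committing.

Do not simply apply a correction factor to the old pilots. The evidence for skipping the rinse is narrow and does not fix the size of the benefit. Running rinsed vessels beside the new pilots will show it for these cells.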